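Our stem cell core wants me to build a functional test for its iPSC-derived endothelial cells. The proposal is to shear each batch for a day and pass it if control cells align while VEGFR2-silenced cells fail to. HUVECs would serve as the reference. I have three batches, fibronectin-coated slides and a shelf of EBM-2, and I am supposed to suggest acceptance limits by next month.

Ordinarily one would perfuse the house basal medium with a little serum, but here that could make even the reference cells fail. In EBM-2 with 2% serum, VEGFR2-silenced HUVECs still orient and elongate, although shear phosphorylates the receptor in unsilenced cells. Their need for it shows in M199, supplemented or not. I could end up rejecting good batches because of my choice of medium.

Before setting limits, then, I need a pilot. Each batch and the HUVEC reference will receive control, VEGFR2 or Tie-2 siRNA, and each group will be divided between the two bases. I will hold serum at 2%, allow four hours after the switch, and shear at 15 dyn/cm² for 24 hours. Tie-2 loss should disrupt the reference in either base.

Ellipses fitted to VE-cadherin borders, over 500 from at least five fields per channel, will give orientation and length-to-width ratio. From those I can estimate how much the medium alters the knockdown effect in each cell type. None of this is established for iPSC-derived cells, so VEGFR2 dependence becomes a release criterion only if it proves reproducible in a specified medium.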